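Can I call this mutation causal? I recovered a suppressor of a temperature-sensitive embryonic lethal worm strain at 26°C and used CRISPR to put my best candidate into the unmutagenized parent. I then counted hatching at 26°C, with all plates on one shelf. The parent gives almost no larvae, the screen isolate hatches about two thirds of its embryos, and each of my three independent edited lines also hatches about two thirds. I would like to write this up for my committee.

Counts like these arise when one variant supplies essentially all of an isolate's rescue. Trouble comes when the isolate also needed other variants to survive. The recreated allele can then look inactive at the screening temperature, and you would test in half-degree steps below it to uncover partial suppression. Your edited lines already match the isolate at 26°C, so that extra series is unnecessary for establishing causality. Go ahead and report that the mutation is sufficient for suppression, showing the hatch fraction per mother for both controls and all three lines.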